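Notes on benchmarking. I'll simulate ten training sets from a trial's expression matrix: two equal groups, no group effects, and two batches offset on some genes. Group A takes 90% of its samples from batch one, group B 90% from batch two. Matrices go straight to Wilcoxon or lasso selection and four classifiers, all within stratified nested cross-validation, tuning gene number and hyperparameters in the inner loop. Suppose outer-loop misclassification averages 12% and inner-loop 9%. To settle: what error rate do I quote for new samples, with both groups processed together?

Let's start with what we put into the simulation. There are no group effects, so the only systematic difference between samples is the batch offset. Suppose we build a rule that recognises batch perfectly and calls batch one A and batch two B. It is right for 90% of each group, giving 10% error with no biology at all. Wilcoxon and lasso will both favour the shifted genes, and our 12% sits just above that floor.

Does nesting protect us? It keeps gene selection and tuning away from the test folds, which explains the three-point gap between the inner and outer errors. But each outer fold comes from the same confounded set and carries roughly the same 90:10 association, so the shortcut works just as well there. The outer loop therefore estimates performance on future samples with that same confounding.

Now let's process new A and B samples together. Batch no longer tracks group, and both groups have the same expression distribution. If our classifier calls a fraction p of samples A, it misclassifies 1 − p of group A and p of group B. With equal groups, that averages to one half, whatever the classifier or gene number.

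So we quote 50%, which is chance. We report the 12% only as a cross-validation estimate that confounding has made about 38 points too optimistic, and the 9% only as a tuning score. To demonstrate this, we can apply the fitted models to an independent simulated set with both groups spread equally across batches.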